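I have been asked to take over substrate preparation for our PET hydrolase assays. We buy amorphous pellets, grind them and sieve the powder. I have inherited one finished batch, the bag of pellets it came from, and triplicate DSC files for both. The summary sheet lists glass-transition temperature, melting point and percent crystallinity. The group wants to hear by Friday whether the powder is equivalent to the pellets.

What does equivalent mean to an enzyme? It mostly attacks mobile amorphous chains. Grinding can make those rigid and harder to digest without crystallizing them, so every column on this sheet could match for a poorer substrate.

I need the height of the glass-transition step, since only mobile chains produce it. I'll confirm the heat-capacity calibration, reopen the first heatings and extend both baselines to the transition midpoint, avoiding the relaxation and cold-crystallization peaks. The gap in W/g over the scan rate in K/s is ΔCp.

Dividing ΔCp by 0.405 J/(g·K) gives me the mobile fraction. Crystallinity is melting enthalpy minus the magnitude of the cold-crystallization enthalpy, all over 140 J/g. Subtracting both fractions from one leaves the rigid amorphous fraction.

I'll say yes only if all three agree with the pellets. A shift from mobile to rigid beyond measurement uncertainty means no, followed by regrinding fresh pellets frozen in liquid nitrogen. Five percentage points is just an untested starting allowance for that shift, so I'll adjust it from the triplicates.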